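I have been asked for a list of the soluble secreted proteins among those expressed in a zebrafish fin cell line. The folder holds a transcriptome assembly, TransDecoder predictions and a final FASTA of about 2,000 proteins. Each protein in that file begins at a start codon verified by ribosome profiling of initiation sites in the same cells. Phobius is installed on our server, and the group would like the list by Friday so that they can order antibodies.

A signal peptide is recognized partly by its position at the N-terminus, so a prediction is only as good as the start of the sequence. TransDecoder sometimes begins a protein upstream of the real start codon. The added residues move the signal peptide inward, and Phobius may then report its hydrophobic core as a transmembrane helix. If I had only predicted starts, I would cut such proteins back to the nearest methionine before the helix and predict again before rejecting any.

The starts in my final FASTA, however, were verified by initiation profiling in these very cells. There is no spurious leader to remove, and one ordinary pass is the right analysis.

1. I will use the final FASTA as supplied, checking that its identifiers are unique.
2. I will run Phobius on every sequence and tabulate the signal peptide call and the number of transmembrane helices.
3. I will keep the proteins that have a signal peptide.
4. From those, I will move any that also have a transmembrane helix to a separate membrane list, since the request is for soluble proteins.
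5. I will check the cleavage sites of the remainder with a second predictor and mark disagreements. The antibodies need to recognize the mature proteins, so these positions belong in the table.

Some proteins will probably show an early helix and no signal peptide. I will leave them off the soluble list as likely membrane proteins. The residues ahead of those helices are really translated, and deleting them could make a true anchor pass for a signal peptide, which would waste an antibody order.

When I send the table, I will say where the starts came from and that secretion is still a prediction. Proteins that leave the cell without a signal peptide will not appear in it.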